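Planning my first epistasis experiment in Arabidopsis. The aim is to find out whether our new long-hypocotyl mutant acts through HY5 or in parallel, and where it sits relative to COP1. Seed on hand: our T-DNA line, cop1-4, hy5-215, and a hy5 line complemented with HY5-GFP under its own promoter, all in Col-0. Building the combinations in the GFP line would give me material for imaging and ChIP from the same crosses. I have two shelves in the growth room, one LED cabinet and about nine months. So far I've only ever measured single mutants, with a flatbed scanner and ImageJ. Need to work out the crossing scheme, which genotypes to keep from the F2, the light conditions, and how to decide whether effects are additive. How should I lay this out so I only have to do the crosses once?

Cross your mutant to hy5-215 and cop1-4 for epistasis, since HY5-GFP restores HY5 function. Simultaneously, cross it to the GFP line for imaging and ChIP, and make cop1-4 hy5-215 as a control.

Genotype about 100 F2s per cross (more if linked), keeping doubles, singles and wild types. For imaging, fix both hy5 and the transgene, with and without your mutation. Expect F3 seed in seven months.

Scan 30 seedlings per genotype in three runs, after five days on sucrose-free half-strength MS in darkness and continuous white light (10 to 30 µmol/m²/s).

Test the interaction by two-way ANOVA on log lengths. Additivity suggests parallel action, while a double resembling hy5 suggests a shared pathway, provided dark controls are longer still. A cop1-like double suggests action upstream of COP1.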